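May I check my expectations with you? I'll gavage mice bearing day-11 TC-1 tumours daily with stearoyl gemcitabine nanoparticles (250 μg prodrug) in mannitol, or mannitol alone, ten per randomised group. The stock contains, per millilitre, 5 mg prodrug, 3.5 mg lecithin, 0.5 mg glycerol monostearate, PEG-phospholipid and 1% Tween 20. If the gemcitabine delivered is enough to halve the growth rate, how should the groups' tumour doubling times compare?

Stearoyl gemcitabine is gemcitabine with a fatty chain on its amino group, which holds it in the lipid particle and protects it from rapid deamination. Lecithin and glycerol monostearate form the particle, while the PEG-phospholipid and Tween keep it dispersed. Once released and phosphorylated, gemcitabine interrupts DNA synthesis in dividing cells.

Your controls get only mannitol, so I should consider whether the carrier could slow the tumours too. At 5 mg/mL, a 250 μg dose takes 50 μL of stock. That contains 175 μg lecithin, 25 μg glycerol monostearate and about 0.5 mg Tween 20. A mouse eats roughly 3 to 4 g of chow a day, including well over 100 mg of fat, so another 0.2 mg of digestible lipid is negligible. The Tween comes to roughly 25 mg/kg in a 20 g mouse, a modest oral dose of a food emulsifier that is largely hydrolysed in the gut. You haven't given the PEG-phospholipid amount, but it is normally a minor stabiliser. To change the answer, these ingredients would have to reach a distant tumour at active concentrations or make the mice eat substantially less, and neither is plausible at these doses. I would attribute the slowing to the drug.

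For approximately exponential growth, doubling time is ln 2 divided by the growth rate constant, so halving the rate doubles the time. You can estimate each mouse's rate from the slope of log tumour volume against time from day 11, then compare the ten slopes in each group.

So expect the treated tumours to take about twice as long to double. If controls double every three days, for example, treated tumours should double every six, growing fourfold over twelve days while controls grow sixteenfold.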